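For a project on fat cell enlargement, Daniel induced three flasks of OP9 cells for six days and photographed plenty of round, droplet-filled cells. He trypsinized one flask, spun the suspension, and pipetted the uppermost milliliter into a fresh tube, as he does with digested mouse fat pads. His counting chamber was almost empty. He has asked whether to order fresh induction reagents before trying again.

Most people would first strengthen the induction or let the tube stand longer. But Daniel's photographs already show differentiation, and these cells may form no surface layer however long he waits. He should expect his adipocytes at the bottom, in a mixture of all stages from roughly 7 to 40 µm, many larger than 35 µm.

With the second flask, he should hold back some mixed suspension, spin the remainder gently, and keep everything. He should then search the sediment, liquid and surface for lipid-laden cells with nuclei. Because the evidence for pelleting is only qualitative, he must compare pellet counts and diameters with the held-back sample, especially above 30 µm. A shortfall calls for another look higher up, where free oil would suggest breakage.

To purify sedimented adipocytes, he should use gentle sizing, such as a calibrated micropillar array. Ordinary fluorescence sorting can cost half or more of the big cells. Any layer that does rise can be collected and washed, as is possible with C3H10T1/2, human marrow stromal and mouse ear mesenchymal cultures. Why those behave differently remains unknown.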